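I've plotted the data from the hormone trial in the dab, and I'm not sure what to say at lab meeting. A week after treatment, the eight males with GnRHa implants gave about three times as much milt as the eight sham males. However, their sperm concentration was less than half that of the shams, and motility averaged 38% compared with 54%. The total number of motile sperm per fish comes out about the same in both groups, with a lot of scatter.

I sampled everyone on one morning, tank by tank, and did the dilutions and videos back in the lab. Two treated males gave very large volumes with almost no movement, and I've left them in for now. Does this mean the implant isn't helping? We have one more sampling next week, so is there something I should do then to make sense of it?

No, it's too early to say that. More milt at lower concentration is the expected response to GnRHa in flatfish, because it increases seminal fluid production. The lower motility is less expected, and I suspect collection and handling. Those two large, nearly motionless samples sound like urine contamination, which would inflate volume, dilute the sperm and damage them on the way to the lab. If both were near zero, the other six average about 50%, close to your shams.

At lab meeting, I'd say that the implant increased stripped volume, with no clear change in total motile sperm, and that the effect on quality is unresolved. Show individual fish, and present the results with and without those two, keeping them in the main analysis. If each treatment had its own tank, say that tank and sampling order are confounded with treatment.

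Next week, I would do the following:

- Empty the bladder gently and dry the pore. Note any clear or yellow milt, but keep it, as it may still hold good sperm.
- Alternate treated and sham fish, record collection and assay times, and score coded videos.
- Check motility at the tank, with and without seawater activation.
- Draw part of each male's milt straight into a syringe preloaded with chilled extender, since urine is hard to exclude and can do damage within minutes. Subtract the preload to get milt volume, and top up to a fixed ratio, such as four volumes of extender. The benefit in dab is uncertain, so collect the rest as before, alternating which portion comes first.
- Spin down some undiluted milt for spermatocrit, and save the fluid for pH, osmolality and, ideally, creatinine or urea. Compare it with urine from the same fish, since osmolality alone can miss contamination in marine species.

If motility holds up in the portion collected into extender but is poor in the undiluted one, the delay is responsible, and urine markers will show whether contamination contributed. If clean, fresh treated samples are still poor, the effect is probably real, perhaps from ageing sperm late in the season. If motility matches the shams, compare total motile sperm between groups at each sampling, because an implant's main benefit may be keeping males producing for longer. Look especially at whether those two males recover.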